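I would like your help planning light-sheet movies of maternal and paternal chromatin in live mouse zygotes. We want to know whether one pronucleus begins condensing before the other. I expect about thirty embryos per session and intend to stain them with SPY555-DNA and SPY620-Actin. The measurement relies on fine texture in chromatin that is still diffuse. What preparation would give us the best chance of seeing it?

Start by testing zona removal. Reports have this mix labeling mouse zygotes much more intensely after acid Tyrode's stripping, so the usual intact preparation could sacrifice faint texture. Give ten embryos a quick acid treatment and an immediate KSOM rinse, then stain them together with ten untreated siblings in separate wells. Compare stage-matched, background-corrected DNA signal under the same unsaturated settings, and check that division proceeds equally well. If it does and the chromatin is clearly brighter, strip routinely and pick exposures on stripped zygotes, since saturation would erase the texture you want.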